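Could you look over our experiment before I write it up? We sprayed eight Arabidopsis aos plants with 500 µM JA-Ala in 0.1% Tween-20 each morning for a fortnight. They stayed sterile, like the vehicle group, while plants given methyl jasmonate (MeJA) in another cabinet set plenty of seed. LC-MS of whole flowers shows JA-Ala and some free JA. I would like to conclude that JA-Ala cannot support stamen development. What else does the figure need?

It needs JA-Ile, applied exactly as JA-Ala was, and that treatment has to restore fertility. Expect it to fail as a spray, even though it is the active hormone. Until it succeeds, your negative is uninterpretable. MeJA is volatile and may reach anthers that conjugates cannot, and your extracts pool those anthers with outer tissues and surface residue.

1. Repeat your schedule with vehicle, 500 µM JA-Ile and separately housed 440 µM MeJA, using six plants or more each. The delivery problem rests on sparse evidence, and this checks it in your hands.
2. If JA-Ile fails, explore dosing inside closed buds, or measure COI1–JAZ binding across several JAZs. Both need validating.
3. When JA-Ile rescues consistently, retest JA-Ala that way with those controls. Show responding plants and siliques per plant, disregarding one-off siliques.
4. Include aos gh3.10 jar1, verifying by LC-MS that it makes no detectable JA-Ile. Rescue confined to aos would suggest that your free JA is becoming JA-Ile.

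Should JA-Ala still fail, write "less active or less well delivered than JA-Ile."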